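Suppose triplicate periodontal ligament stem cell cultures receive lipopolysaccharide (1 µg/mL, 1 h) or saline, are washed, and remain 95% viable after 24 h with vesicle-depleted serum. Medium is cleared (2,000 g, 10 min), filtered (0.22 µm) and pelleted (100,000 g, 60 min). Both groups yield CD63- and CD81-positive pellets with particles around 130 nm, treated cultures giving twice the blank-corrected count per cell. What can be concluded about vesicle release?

The count measures small particles that survive clearing and filtration and then sediment, so the issue is whether anything besides released vesicles could double it. Fragments of broken cells are one candidate, since internal membranes can reseal into particles small enough to pass the filter. To explain the result, however, the extra debris in treated cultures would have to equal the entire control particle yield. Both groups are 95% viable, they are handled identically, and no step deliberately disrupts cells. Some debris is probably present in both pellets, which would matter for assigning individual proteins to vesicles, but nothing suggests a treatment-specific excess of that size.

Residual lipopolysaccharide can also form aggregates that register as particles. If roughly 1 ng/mL survived washing, it would make about a million 130 nm particles per millilitre, against a rough typical yield of a hundred million or more in conditioned medium. That is far too little. Serum particles are already addressed by depletion and blank correction.

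The reasonable conclusion is that both groups release small extracellular vesicles, as the size and CD63 and CD81 signals indicate, and that brief lipopolysaccharide exposure approximately doubles the number recovered per cell over 24 hours. Increased release is the likeliest explanation, although the measurement strictly reflects release minus reuptake. The data do not distinguish endosomal exosomes from vesicles budding at the plasma membrane, and they do not establish any change in cargo or activity.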